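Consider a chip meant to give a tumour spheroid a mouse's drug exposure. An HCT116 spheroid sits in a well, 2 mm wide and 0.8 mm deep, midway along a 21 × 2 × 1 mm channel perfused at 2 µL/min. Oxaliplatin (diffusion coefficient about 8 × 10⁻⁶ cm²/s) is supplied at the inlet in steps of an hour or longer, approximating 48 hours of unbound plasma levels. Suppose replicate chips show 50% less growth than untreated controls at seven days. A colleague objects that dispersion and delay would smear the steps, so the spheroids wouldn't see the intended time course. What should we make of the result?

Drug reaches the spheroid by flowing along the channel and then diffusing into the well, so we can estimate the time for each stage. The channel holds 42 µL, and at 2 µL/min a new concentration reaches its midpoint in about 10 minutes. Faster flow at the centre than at the walls spreads that front over several minutes. For diffusion down the 0.8 mm well, depth squared divided by the diffusion coefficient gives roughly 800 seconds, or 13 minutes, and less to reach the spheroid's upper surface.

We therefore expect each step to arrive about 10 minutes late, with its edges rounded over roughly another 10 to 15 minutes. Even a one-hour step gets close to its intended level, and because the fall is delayed along with the rise, total exposure is essentially preserved. Such rounding is minor in a 48-hour schedule assessed at seven days.

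The colleague's effect is too small to change our reading. We can conclude that this approximation of mouse plasma exposure reduced spheroid growth by about half.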